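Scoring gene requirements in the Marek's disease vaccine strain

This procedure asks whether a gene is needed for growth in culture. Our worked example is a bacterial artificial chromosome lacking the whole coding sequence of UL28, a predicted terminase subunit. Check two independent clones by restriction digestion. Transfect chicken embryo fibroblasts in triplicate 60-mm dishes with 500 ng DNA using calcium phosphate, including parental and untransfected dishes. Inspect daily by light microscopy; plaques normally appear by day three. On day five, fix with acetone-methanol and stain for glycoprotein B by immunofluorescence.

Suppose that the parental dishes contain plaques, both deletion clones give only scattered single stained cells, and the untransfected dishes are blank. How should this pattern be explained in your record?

If I recorded UL28 as essential and turned out to be wrong, where would the mistake have entered? My first thought is that transfection might have launched too little virus for a viable mutant to show itself, since the parental dishes cannot vouch for the mutant DNA preparations. But the stained cells show that mutant genomes arrived and were expressed. Marek's disease virus spreads directly between cells, so each of those cells is a potential plaque, with no threshold of free virus to reach. By day five, two days after plaques normally appear, even a slow mutant should give small stained clusters. To leave only single cells across six dishes, it would have to be so impaired that it barely spread at all. Passaging the cells could test that remote possibility, but I would expect nothing to emerge.

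Next I wonder about damage that a restriction digest would miss. A point mutation elsewhere could stop growth, but two independent clones from a working parent are unlikely both to acquire one. They would share any effect of the deletion on the neighbouring glycoprotein B gene, which is also needed for spread. Yet I am detecting that very protein, so its expression has not been abolished. Neither explanation competes well with the loss of a conserved terminase subunit, which should allow viral gene expression while preventing genomes from being packaged.

I would therefore record that UL28 is required for productive growth and cell-to-cell spread in chicken embryo fibroblasts under these conditions. The scattered positive cells are initially transfected cells that express glycoprotein B but cannot pass infection to their neighbours. Parental plaques show that the system supports virus recovery, and the blank dishes support the specificity of the stain. I would describe failed DNA cleavage and packaging as the likely mechanism, inferred from homology.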